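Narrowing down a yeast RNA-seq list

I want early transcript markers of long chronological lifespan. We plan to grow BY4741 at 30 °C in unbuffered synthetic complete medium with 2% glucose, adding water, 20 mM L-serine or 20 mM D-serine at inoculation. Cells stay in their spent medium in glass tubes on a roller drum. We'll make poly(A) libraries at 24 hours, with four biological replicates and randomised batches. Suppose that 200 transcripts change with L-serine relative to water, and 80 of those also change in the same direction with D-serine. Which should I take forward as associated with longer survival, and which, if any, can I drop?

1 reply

Subtracting the 80 shared transcripts would make sense if L-serine prolonged survival and D-serine did not. Your libraries measure neither outcome, so the question is how safely that can be assumed in these cultures.

Four replicates with randomised batches make a processing artefact an unlikely explanation for the overlap. An osmotic response is also unconvincing, because 20 mM is small beside the roughly 110 mM glucose you start with. Growth timing matters somewhat more, since D-serine can inhibit yeast growth and a delayed diauxic shift would alter many transcripts at 24 hours. Even that would not show those transcripts to be irrelevant to survival.

The larger issue is the spent medium. In unbuffered synthetic complete with 2% glucose, chronological lifespan depends heavily on acidification and the accompanying acetic acid stress. Yeast can deaminate L-serine through Cha1, but it also has a D-serine dehydratase, Dsd1, and both reactions yield pyruvate and ammonia. At 20 mM, either isomer could plausibly alter acid balance and carbon metabolism enough to prolong survival. D-serine therefore risks being a second active treatment. If it is, the shared 80 could be your best markers, while the other 120 might largely reflect L-serine metabolism. Some of those 120 will also look specific merely because their D-serine response just missed the significance cutoff.

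I would drop none yet. Keep all three sets of cultures going after the RNA harvest and follow colony-forming units from about day three until the survival curves separate. If both isomers extend survival, take the shared 80 forward first. If only L-serine does, prioritise transcripts that differ in a direct comparison of L with D, and set aside those responding equally. If L-serine does not extend survival, this list gives you no longevity markers. I cannot confidently predict what D-serine will do, but a benefit is plausible enough that I would hold all 200 until those colonies are counted.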